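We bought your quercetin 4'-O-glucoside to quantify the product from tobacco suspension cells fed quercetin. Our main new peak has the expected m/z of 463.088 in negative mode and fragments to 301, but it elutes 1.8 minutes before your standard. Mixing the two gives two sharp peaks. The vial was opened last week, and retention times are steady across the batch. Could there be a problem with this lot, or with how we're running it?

Your cells have most likely made a different quercetin glucoside, and nothing here suggests a faulty lot or method. Two sharp peaks on co-injection indicate two compounds, and positional isomers all give m/z 463.088 and a fragment at 301.

Both main candidates normally elute before the 4'-O-glucoside on C18:

- Quercetin 3-O-glucoside (isoquercitrin) is the one I'd try first. It absorbs near 354 nm, against about 365 nm for the 4'-O-glucoside, and usually gives a strong radical fragment at m/z 300.
- Quercetin 7-O-glucoside generally elutes earlier still and absorbs near 370 nm. It becomes the better bet if 301 dominates over 300 even at higher collision energy.

Check your existing spectra, then confirm by co-injecting the better candidate. Use a shallow gradient, because the 3-O-galactoside runs very close to isoquercitrin. If neither matches, consider the 3'-O-glucoside, which may need isolation and NMR.

For an independent check of our standard, run a methanol extract of yellow onion, whose main quercetin monoglucoside is the 4' isomer. If that peak doesn't match, send us the lot number and chromatograms.

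Quantify against the matching isomer, since MS responses can differ considerably. Meanwhile, you can use your current vial for a UV estimate, reporting the product as a quercetin hexoside in 4'-O-glucoside equivalents.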